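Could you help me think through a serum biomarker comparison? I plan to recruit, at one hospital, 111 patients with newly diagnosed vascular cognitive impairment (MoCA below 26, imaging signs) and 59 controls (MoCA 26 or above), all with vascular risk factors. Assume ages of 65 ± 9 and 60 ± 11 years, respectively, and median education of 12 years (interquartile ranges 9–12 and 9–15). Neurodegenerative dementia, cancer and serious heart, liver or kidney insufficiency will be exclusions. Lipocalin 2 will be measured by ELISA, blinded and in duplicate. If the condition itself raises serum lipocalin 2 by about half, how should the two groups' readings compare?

If I follow a lipocalin 2 molecule into the collection tube, I find a sturdy protein that tolerates waiting and freezing. It sits beside neutrophils holding more of it, however, and they release some as the blood clots. That adds background to both groups. To fake a 50% difference, patients' tubes would need systematically longer waits, which is unlikely at one hospital with a fixed time to centrifugation.

Before the draw, the molecule was being filtered by the kidneys, so I wonder whether older patients simply retain more. Five years costs roughly 5 mL/min of filtration, suggesting a rise of a few percent, perhaps ten with age-related inflammation. Serious kidney insufficiency is excluded, and both groups have vascular risk factors. Education could reach the molecule only indirectly, through health and habits, and the medians are identical. Neither imbalance comes near a 50% effect.

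I therefore expect patients to read clearly higher, at roughly 1.5 times the control level, with overlapping individual values. Clotting background might trim that ratio and age might nudge it up. Adjusting for age, education and estimated filtration rate should leave most of the difference intact.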